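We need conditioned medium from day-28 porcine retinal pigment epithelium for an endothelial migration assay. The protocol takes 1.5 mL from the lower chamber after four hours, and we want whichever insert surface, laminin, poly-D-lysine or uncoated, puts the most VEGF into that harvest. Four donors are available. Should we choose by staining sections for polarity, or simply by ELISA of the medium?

The surfaces you're comparing lie between the cells and your sample, so the amount collected could differ from the amount secreted. That causes trouble when the sample stands in for a property of the cells. Short VEGF collections can make polarized cultures on coatings seem unpolarized, perhaps partly because the coating keeps some VEGF, and a polarity ranking therefore needs a membrane marker such as BEST1.

Your goal, though, is the content of the tube. Any VEGF left in a coating will never reach your endothelial cells, so a lower reading is a real reduction in yield.

Choose by ELISA. Harvest at four hours exactly as you will for the migration assay, compare lower-chamber concentrations within each donor, and adopt the surface with the highest average, even if it is the uncoated one.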